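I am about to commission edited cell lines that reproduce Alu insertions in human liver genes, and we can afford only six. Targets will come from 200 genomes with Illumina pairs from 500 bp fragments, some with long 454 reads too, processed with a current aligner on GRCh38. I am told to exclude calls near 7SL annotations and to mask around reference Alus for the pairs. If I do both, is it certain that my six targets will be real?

No. Do both, because they remove troublesome classes of calls, but confirm each target before ordering a line.

In human Alu calling, candidates near 7SL RNA annotations are often false. The basis is PCR of gene-interrupting candidates, the kind you want, although without a matched comparison. Read pairs beside reference Alus also mimic insertions, which is known from viewing alignments and not from counting errors. The 7SL exclusion removes the calls near 7SL whatever their cause. If that cause is general mismapping or chimeric reads at multicopy loci, rather than the resemblance of 7SL to Alu, similar errors could remain elsewhere.

1. Mask 500 bp around reference Alus for read-pair calls. Require at least two fragments, pooled across genomes, at each of the 5′ and 3′ breakpoints.
2. Call the long split reads without that mask, accepting one fragment across either breakpoint.
3. Merge calls within 100 bp, and prefer split-read coordinates.
4. Exclude every candidate within 200 bp of a 7SL annotation. Take these from RepeatMasker's srpRNA class, since the Alu track omits them. You will lose only a small fraction of candidates, although the number of true insertions lost to the masks is unknown.
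5. Adjust the widths to your pipeline. They come from Mosaik alignments to NCBI36 and are untested with modern aligners and references, so assume the same problems and plot unmasked candidate density against distance to 7SL and Alu for each evidence type. Expect any excess to lie close to the annotations. PCR a few calls from it, and mask that distance if they are false.
6. PCR the surviving liver-gene candidates in their carriers. A clean random sample cannot substitute, because it easily misses a small false class even when the overall error rate is under about 3%.

Work down your ranked list until six insertions have confirmed, and commission those six.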